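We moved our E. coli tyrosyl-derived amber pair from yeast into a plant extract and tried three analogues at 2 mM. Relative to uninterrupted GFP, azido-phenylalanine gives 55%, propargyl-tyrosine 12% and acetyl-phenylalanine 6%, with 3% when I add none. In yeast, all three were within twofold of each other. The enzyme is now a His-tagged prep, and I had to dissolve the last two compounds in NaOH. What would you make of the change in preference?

I would suspect the NaOH stocks before a real change in specificity, because the two poor substrates are the two you dissolved in base. After background subtraction your signals are 52, 9 and 3%, so acetyl-phenylalanine is barely working. I would consider four causes, in this order.

1. The base is inhibiting the extract, or the compounds are precipitating on dilution. A 100 mM stock in 1 M NaOH adds 20 mM base, enough to upset translation. Check the pH and clarity of a mock reaction. Remake the stocks at 20 to 50 mM with about one equivalent of NaOH (two for hydrochloride salts), and dilute into buffer before adding extract. Make the ketone fresh, since it can deteriorate in strong base.

2. The extract is inflating the azide signal. Tobacco BY-2 lysate can incorporate azido-phenylalanine with this tRNA and no added synthetase, probably through a host enzyme, so even a poor prep could look azide-selective. Other plant extracts may differ. Run each analogue without synthetase, and credit your enzyme only with the increase over that control.

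3. The extract is exposing a preference that yeast concealed. Cells can concentrate amino acids, and if tRNA supply limits suppression, good and mediocre substrates look alike. Try the weaker analogues at 1, 2, 5 and, if soluble, 10 mM, with pH and sodium matched.

4. There is too little active enzyme, which hurts slower substrates most. Titrate it from about 0.5 to 10 µM with storage buffer held constant. The His tag is unlikely to alter the binding pocket, so I would move or cleave it only if a fresh prep also performs poorly.

The quickest way to separate these is to run the no-synthetase wells and, on the same plate, add each existing stock to uninterrupted GFP, alongside a matched NaOH-only control. Do the same with the working azido-phenylalanine amber reaction, in case suppression is more sensitive. If the base alone lowers the signal, fix the pH. If only the stock does, suspect the compound or an impurity. If neither does, move to the titrations. Also check the bottles, since a DL mixture supplies only half the usable substrate.

If neutral stocks and more enzyme do not help, use E. coli TyrRS variants selected for those two analogues, keeping the same tRNA. Confirm incorporation by intact mass, because background could account for much of a weak signal.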